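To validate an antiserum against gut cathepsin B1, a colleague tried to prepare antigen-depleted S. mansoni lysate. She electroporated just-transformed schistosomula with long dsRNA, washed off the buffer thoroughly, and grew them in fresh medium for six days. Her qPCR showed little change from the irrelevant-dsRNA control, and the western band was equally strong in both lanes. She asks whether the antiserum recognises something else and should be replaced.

The antiserum has not yet been tested, because the transcript was never depleted. The likeliest reason is the wash. Long dsRNA acts on worms of this age chiefly while they remain immersed in it, probably because ingestion begins very soon after transformation. A pulse with no further exposure typically takes 0–15% off a gut transcript and about half off a tegument transcript. Immersion alone generally takes more than 75% off either.

She should remake the lysate without electroporation. Each culture needs about 400 new schistosomula in 1 ml of Basch Medium 169 with 5% serum, with 30 µg/ml dsRNA present until day 6. More is unlikely to help, and she should not exceed 90 µg/ml.

Experience differs among laboratories, so she should verify the improvement beside her original procedure, with an irrelevant dsRNA for each and primers outside the targeted stretch. Once the transcript has clearly fallen, she can repeat the blot. A cathepsin B activity assay will help her interpret it, since protein can outlast its message.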